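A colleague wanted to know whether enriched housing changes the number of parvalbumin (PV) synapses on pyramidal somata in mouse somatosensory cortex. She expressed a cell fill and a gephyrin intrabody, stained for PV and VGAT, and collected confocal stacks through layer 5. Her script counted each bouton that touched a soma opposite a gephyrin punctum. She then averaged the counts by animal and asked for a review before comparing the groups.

Pairing boutons with gephyrin is customary, but it misses real synapses, especially small ones. Around a quarter of somatic inhibitory synapses lack detectable gephyrin, and intrabody imaging can leave over half of touching PV boutons unmatched, including some bystanders. Housing could therefore alter her counts simply by altering gephyrin. She should stain for GABA-A α1 and, blind to gephyrin, accept PV/VGAT boutons with receptor on the somatic side. Appositions, confirmed synapses and the gephyrin-positive fraction should be reported separately. Not every laboratory sees this shortfall, so she should check rejected contacts ultrastructurally.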